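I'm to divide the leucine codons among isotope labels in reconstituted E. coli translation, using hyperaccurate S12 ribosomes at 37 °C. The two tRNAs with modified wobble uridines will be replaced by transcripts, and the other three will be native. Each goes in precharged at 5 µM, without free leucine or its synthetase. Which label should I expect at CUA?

Label scrambling by recharging is the obvious fear, but there's no synthetase to do it. I'm more interested in having molecules of two different grades seeking one site. Whichever engages better takes turns from the other, even where it fits less well. In one viral polymerase assay, adding a nucleotide erases the product, probably by beating a badly seated primer to the active site.

My badly seated primer is the CUA transcript. Native tRNAs probably owe their advantage to modifications that help with EF-Tu and the ribosome. Hyperaccuracy happens to exclude third-position G:A pairs (anticodon first) but not C:A, so I expect the native CUG reader's label at CUA alongside the intended one.

An evenly matched, all-transcript set splits more cleanly, though evidence on hybrids is thin. I'll transcribe all five, keep the S12 ribosomes, and measure each label's share on one reporter per codon before assigning anything.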